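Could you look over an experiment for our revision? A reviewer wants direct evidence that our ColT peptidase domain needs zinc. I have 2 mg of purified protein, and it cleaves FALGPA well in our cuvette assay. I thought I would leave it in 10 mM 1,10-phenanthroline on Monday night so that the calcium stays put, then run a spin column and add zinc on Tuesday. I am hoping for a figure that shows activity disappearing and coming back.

Switch Monday's reagent to EDTA, and return calcium along with the zinc. Although phenanthroline spares calcium, a night in it leaves this domain about half active, and neither metal nor the combination repairs the loss. Your reviewer would see a failed rescue that says nothing against zinc dependence.

Here is how I would run it.

1. Hold one aliquot in 10 mM EDTA overnight at 4 °C, and another without chelator.
2. Exchange both into 250 mM Tricine, 400 mM NaCl, pH 8.2, with no metals added. Tricine binds zinc, so retitrate the zinc if you use another buffer.
3. Bring each to 0.1 mg/ml and split it four ways. Add nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both, and wait 30 minutes at 4 °C.
4. Follow cleavage at 345 nm and 25 °C, using about 10 µg/ml enzyme in matching buffers. Also assay stripped enzyme with 1 mM EDTA present.
5. Cover 0.03 to 3.5 mM FALGPA in triplicate, repeat independently, and fit v = Vmax[S]/(Km + [S]).
6. Set the mock with both metals to 100%. An unsupplemented reference could double your apparent recovery.

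Plan for a figure in which activity never disappears. Expect a clear residual rate, little gain from either metal alone, and about a fourfold rise with both, mostly in Vmax. The cuvette containing EDTA should be lowest, below a quarter of the reference, so don't spend protein on further stripping.

Other labs' experience is mixed, so check this first by taking a small aliquot through each chelator and all four additions. In your reply, limit the claim to the isolated domain acting on FALGPA.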